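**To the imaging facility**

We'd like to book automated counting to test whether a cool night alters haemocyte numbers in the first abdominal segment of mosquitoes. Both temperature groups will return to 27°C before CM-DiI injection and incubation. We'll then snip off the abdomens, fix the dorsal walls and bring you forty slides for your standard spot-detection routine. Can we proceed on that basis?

**Reply**

Temperature could affect labelling, but both your groups will be stained at 27°C.

Our concern is that the region to be analysed borders a cut edge. Tissue crushed at an edge can acquire a normally selective stain, and software can't reliably find spots buried in that brightness.

Snipping off the abdomen disrupts flight muscle, which takes up CM-DiI and masks first-segment haemocytes. We would return counts that were too low, and might miss your temperature effect. Please don't assume that fixation protects you.

Bring live, intact mosquitoes instead, with injections staggered so that each has had 20 minutes of incubation. We'll cold-anaesthetise them, mount them dorsal side up with the wings spread and the thorax free of pressure, and image promptly through the cuticle. We'll use the same segment boundaries for both groups, and hand the animals back for any dissection once the images are saved.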